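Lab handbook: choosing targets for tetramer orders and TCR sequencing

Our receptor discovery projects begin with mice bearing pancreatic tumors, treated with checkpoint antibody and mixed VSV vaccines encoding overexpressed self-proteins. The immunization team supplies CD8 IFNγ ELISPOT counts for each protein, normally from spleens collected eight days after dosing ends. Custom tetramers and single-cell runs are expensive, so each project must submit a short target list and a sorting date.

1. **Finalize the list only after a harvest about 30 days past the last dose.** Self-reactive CD8 responses can expand while antiviral ones decline. With the dose split among vaccines, a good target may be blank on day 8.
2. **Book that cohort beforehand and log deaths.** Losing weak responders exaggerates late averages.
3. **Harvest controls alongside it.** Include antibody alone and an irrelevant-antigen vector matched for total dose and antibody, because each treatment can shift antitumor responses.
4. **Repeat the early plating density and add a lower one.** Stronger responses may crowd the wells.
5. **Shortlist proteins whose peptide responses exceed the vector control.** Subtract unstimulated from stimulated spots, multiply by 10^6 and divide by CD8 cells plated, so that densities share a scale.
6. **Retest negatives alone at full dose, again late.** Mixing can postpone detection.
7. **Schedule sorting for when the response is demonstrably present.** The delay is not established across models, so check a later date for marginal, climbing counts.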